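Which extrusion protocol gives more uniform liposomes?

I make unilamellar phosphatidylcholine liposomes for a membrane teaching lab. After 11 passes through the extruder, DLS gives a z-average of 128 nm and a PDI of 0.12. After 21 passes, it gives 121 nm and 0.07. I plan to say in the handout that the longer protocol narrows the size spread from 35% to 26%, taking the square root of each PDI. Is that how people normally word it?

Best answer: Those readings establish neither the widths nor their order. PDI is extracted from a faint curvature in the correlation decay, which a few aggregates can inflate and small particles barely affect. Your 0.07 sample could be the broader one.

Look at both by TEM first, preferably cryo-TEM because drying deforms liposomes. Check for small particles and multiple bilayers.

Next, collect small-angle X-ray scattering (SAXS) at about 1% w/w, reaching below q ≈ π/R, where R is the mid-bilayer radius. Several fringes suggest uniform radii. Fit a vesicle model with a suitable lipid bilayer profile, allowing separately for radius spread, thickness spread and instrumental smearing. Multilamellar samples need a different model.

Compare σR/R, the radius standard deviation over its mean. Roughly 15% is fairly narrow and 30% is broad, though those guides come from limited polymer vesicle evidence, so check them against your images.

Without SAXS, size several hundred liposomes per protocol by cryo-TEM. If you only have DLS, print the z-averages and PDIs and say that relative uniformity is undetermined.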